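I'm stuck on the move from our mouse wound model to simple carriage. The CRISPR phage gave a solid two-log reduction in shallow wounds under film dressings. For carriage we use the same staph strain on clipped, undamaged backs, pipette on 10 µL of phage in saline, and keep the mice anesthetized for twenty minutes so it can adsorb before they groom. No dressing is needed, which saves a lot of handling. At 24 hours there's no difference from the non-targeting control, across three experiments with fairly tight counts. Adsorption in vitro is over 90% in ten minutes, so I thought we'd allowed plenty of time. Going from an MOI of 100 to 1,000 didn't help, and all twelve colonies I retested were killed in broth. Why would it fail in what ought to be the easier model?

My best bet is that losing the dressing cost you the effect. A covered wound is wet and feeds growing staph, whereas intact skin is dry and nutrient poor, making it the harder model. Your 10 µL may dry before the mice wake, and adsorption rates in mixed liquid won't apply. Even after adsorption, cells must make the nuclease and its guide, so killing can take hours and probably needs moisture throughout.

I'd consider three causes, in this order:

- Drying probably stalls that expression, whatever the MOI. It also stops diffusion and can inactivate phage. Mix your dose into about 40 µL of preservative-free hydrogel or restore the film, treating controls identically because occlusion boosts staph counts. Check that the site stays moist for as long as killing takes in broth.
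- Slow-growing cells may bind phage but express the payload poorly, then regain sensitivity in broth. Try repeated doses over two or three days.
- Cells in follicles or under squames may be out of reach. Spread a larger volume with gentle rubbing.

Before using more mice, colonize excised skin and compare an uncovered saline dose, hydrogel, saline under film, and dilute broth under film, each with its non-targeting control. Rescue by gel or film points to moisture or better contact, while a need for broth points to metabolism. If none works, wash the cells off and treat them immediately in buffer, where killing would suggest poor access. Remove free phage before plating to limit killing on the plate.

Confirm the best condition in mice, where film also prevents grooming. If dressings are impractical, use gel alone, twice daily if needed.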